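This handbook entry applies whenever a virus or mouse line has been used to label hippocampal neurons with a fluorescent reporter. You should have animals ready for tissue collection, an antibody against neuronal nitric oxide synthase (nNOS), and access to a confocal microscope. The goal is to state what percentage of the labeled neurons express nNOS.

1. **Fix briefly in 1% paraformaldehyde (PFA) in 0.1 M phosphate buffer, pH 7.4.** This choice matters most. Routine 4% PFA probably masks nNOS epitopes and can cost you about half your positive somata. Keep it out of the perfusion too, and do not rely on merely shortening a 4% post-fix.

2. **Pilot the duration.** Decapitate the deeply anesthetized mouse and immerse blocks containing hippocampus at 4°C for one, two or four hours. Adopt the shortest time that preserves structure and reporter throughout. These times are unvalidated, and immersion is not known to beat perfusion.

3. **Include 4% tissue in the same staining batch.** The evidence is limited and does not separate concentration from time. Your gain may depend on antibody and cell type, and strong expressers may stain either way.

4. **Wash promptly and cut at about 50 µm.** The tissue will be soft, so embed it in agarose for the vibratome, or cryoprotect and freeze it. Use separate tissue for anything needing firmer fixation.

5. **Match stimulation history across animals.** Recent activation may increase nNOS staining.

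6. **Score in thin confocal planes.** Light fixation reveals nNOS in pyramidal cells and their dendrites. They cannot be negative controls, and their signal must not be credited to a labeled neighbor.

7. **Calculate 100 × double-positive somata / all reporter-positive somata for each animal.** State the fixation beside the value. Inspect processes as well, because some cells stain only there, which makes the somatic figure a lower bound.

8. **Investigate low overlap before calling it leak.** Compare the two fixations and, for intersectional labeling, examine injected animals lacking either recombinase. A few bright cells do not show that weak expressers are detectable.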